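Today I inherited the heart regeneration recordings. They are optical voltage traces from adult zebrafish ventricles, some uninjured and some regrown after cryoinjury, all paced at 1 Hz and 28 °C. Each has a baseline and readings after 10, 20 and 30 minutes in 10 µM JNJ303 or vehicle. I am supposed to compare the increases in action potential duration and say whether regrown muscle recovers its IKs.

An action potential lasts until outward currents overcome inward ones, so a drug can stretch it through many targets. JNJ303 needs over 100 µM to halve current through zebrafish Kv7.1/KCNE1. The roughly 15% prolongation I can expect at our dose therefore probably comes from something else, still unidentified. Equal responses in our groups would not show that IKs had recovered.

I will extract durations at 25% and 80% repolarization and compute APD80 − APD25 per heart, against time-matched vehicle. Losing IKs should widen that gap. JNJ303 tends to delay both points about equally.

Then I need fresh hearts and chromanol 293B, which does inhibit the zebrafish channel. I will try 100 µM alone, and also on top of 10 µM E4031 once 30 minutes of IKr block has given a steady baseline. With that backup current gone, I expect an IKs effect to roughly double, whereas JNJ303's should stay about the same.

These expectations rest on few hearts, so I will verify them in our uninjured group. I will name IKs only where timing, enhancement and channel block agree.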